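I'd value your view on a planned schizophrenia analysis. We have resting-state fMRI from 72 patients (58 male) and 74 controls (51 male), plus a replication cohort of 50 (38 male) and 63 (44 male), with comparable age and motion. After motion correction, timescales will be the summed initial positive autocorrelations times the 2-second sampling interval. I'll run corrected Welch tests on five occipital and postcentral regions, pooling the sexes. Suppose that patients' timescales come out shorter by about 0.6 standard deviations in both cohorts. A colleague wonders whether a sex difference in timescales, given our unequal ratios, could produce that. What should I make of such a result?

Your colleague's mechanism is possible in principle, and because both cohorts have proportionally more male patients, replication alone wouldn't remove it. But we can put a size on it. The bias from pooling is the difference in male proportion multiplied by the sex difference in timescale.

Your first cohort is about 81% male among patients and 69% among controls, a gap of 12 percentage points. The replication cohort is 76% against 70%, a gap of 6 points. To produce 0.6 standard deviations, men's timescales would have to be shorter than women's by about 5 standard deviations in the first cohort and nearly 10 in the second. That would mean essentially non-overlapping distributions, which is not credible for this measure. Even a generous sex difference of 0.5 standard deviations would contribute only about 0.06 and 0.03. Most of any sex effect really does cancel, because both groups are mostly male.

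Other differences between the groups deserve the same question. Motion could alter autocorrelation, but yours is comparable, as is age, so neither is likely to leave an effect this large. Medication, smoking and drowsiness may be less well balanced, and can affect the BOLD signal through vascular as well as neural routes. Your details don't let me size those, but they bear on why patients differ and would not make the sex explanation any more plausible.

I would take the result as a replicated, moderate shortening of BOLD timescales in these regions in patients, which the sex ratios cannot explain. Your pooled, corrected Welch tests are reasonable. Report a model with sex as a covariate to answer your colleague, and expect the estimate to move by a few hundredths of a standard deviation at most. Describe it as a difference associated with the diagnosis, since this design doesn't separate illness from treatment.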